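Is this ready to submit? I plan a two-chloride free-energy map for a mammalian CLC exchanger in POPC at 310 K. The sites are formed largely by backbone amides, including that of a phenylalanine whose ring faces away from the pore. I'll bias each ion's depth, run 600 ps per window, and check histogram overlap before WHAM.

Best answer: Your binding groups are attached to something that can switch shape, and nothing in the plan samples that switch. When a coupled motion happens only rarely, each window records an accidental mixture of states, however good the overlap looks.

In simulations of bacterial CLC-ec1, the F357 side chain controls the map through its backbone without touching chloride, and leaving it free in short windows can erase the stable two-ion state. For your phenylalanine that is only a suspicion, but you could wrongly rule out double occupancy.

Run a pilot first, plotting side-chain torsions by window for every lining residue. If they flip many times per window, submit as planned. If one flips rarely or sticks in different states at different occupancies, compute one map per rotamer, with the same dihedral restraint throughout each and separate WHAM runs. Then compute its torsional profile at each fixed occupancy, every 10°, starting from each rotamer.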